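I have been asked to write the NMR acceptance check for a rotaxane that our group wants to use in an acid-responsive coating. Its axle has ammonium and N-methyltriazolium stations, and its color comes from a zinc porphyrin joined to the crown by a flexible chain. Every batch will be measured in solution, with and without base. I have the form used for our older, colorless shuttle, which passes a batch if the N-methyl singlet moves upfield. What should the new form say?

These peak positions arise as averages over all the shapes a molecule rapidly visits, so I need to consider what the porphyrin can reach. With that chain, it can reach the empty triazolium. Electrostatics and stacking probably keep the protonated dication compact, which means the methyl starts out shielded. Base moves the crown over, the fold loosens, and the lost porphyrin shielding outweighs what the crown adds.

So I should expect the singlet to go downfield, by around 0.6 ppm. Copying the old form would fail good batches.

I'll base acceptance on three other changes: about +1.5 ppm at the triazolium C–H, +0.7 ppm at the neighboring CH₂, and −1.2 ppm at the methylenes beside the ammonium. The methyl will be recorded with a note that downfield is normal. I won't give it a tight tolerance, since the size is uncertain and the mechanism is largely inferred from modeling.

Before issuing the form, I'll switch a matching porphyrin-free sample in the same solvent. If its methyl goes upfield, I can attribute the reversal to the dye.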